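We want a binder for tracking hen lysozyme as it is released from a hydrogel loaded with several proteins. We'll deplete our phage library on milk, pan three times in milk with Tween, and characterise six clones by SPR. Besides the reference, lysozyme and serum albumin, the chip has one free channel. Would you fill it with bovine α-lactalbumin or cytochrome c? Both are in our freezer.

One of your candidates is an ingredient of the material you deplete on, so it can look as though it has been tested already. Yet exposing a library to a mixture doesn't establish that binders to each ingredient have been taken out. A protein may be covered by its neighbours, or take another shape once purified and immobilised. That matters most when it resembles the target, because panning then rewards any survivors.

Your milk supplies α-lactalbumin, which is built on lysozyme's fold despite its opposite charge and only about 37% sequence identity. Cytochrome c asks whether a clone sticks to positively charged proteins. A clone could pass that test and the albumin test, and leave you overrating its selectivity.

Give the channel to α-lactalbumin. Binders selected in milk can hold it as tightly as lysozyme, although how often, and why, isn't established. A high phage ELISA signal on milk-only wells would make the case stronger still. Record whether your stock is calcium-depleted, then flow each clone over both proteins in doubling concentrations from about 0.08 to 10 µM. Fit both with the same model and divide the α-lactalbumin Kd by the lysozyme Kd. Take forward clones whose ratio is well above one.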